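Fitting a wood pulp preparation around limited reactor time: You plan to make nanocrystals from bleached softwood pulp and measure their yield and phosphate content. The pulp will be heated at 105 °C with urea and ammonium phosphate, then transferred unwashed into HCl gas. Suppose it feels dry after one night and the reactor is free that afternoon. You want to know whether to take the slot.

**Risk:** Cotton treated with urea, phosphoric acid and monosodium phosphate blackens irreversibly, almost at once, if it enters room-temperature HCl gas unwashed after a shortened cure. That is the system in which the effect is known, and wood pulp with ammonium phosphate may be vulnerable too.

**Why dryness misleads:** Urea decomposes slowly at 105 °C and can remain in a dry, white solid. It or its decomposition products are the likely cause of the damage.

**Prevention:** Give the pulp 72 hours at 105 °C with fume extraction, the schedule that keeps cotton from blackening. Do not stop for mild browning of the surface. Blend the cured solid and let it regain ambient moisture before hydrolysis.

**If you need a faster schedule:** Check it on a small batch first. Cure half for your proposed time and half for 72 hours. Condition both at the same humidity, then give them identical HCl treatment without washing. If only the faster half blackens, reject that schedule.

**Action for this batch:** Give up the afternoon slot and complete the three days.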